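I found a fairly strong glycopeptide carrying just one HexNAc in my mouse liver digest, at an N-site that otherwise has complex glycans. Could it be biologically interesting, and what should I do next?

Possibly, but rule out in-source fragmentation first. Overlay its chromatogram with those of the complex glycoforms on the same peptide.

- If it coelutes exactly and shrinks relative to them with gentler source settings, it is a fragment.
- If it has its own peak, usually slightly later on C18, it exists in the sample. Confirm attachment to asparagine by EThcD or ETD, since O-GlcNAc or O-GalNAc nearby has the same mass.
- If it is N-linked, exclude glycosidase activity during preparation by lysing fresh tissue directly in hot SDS or guanidine.

A peak that survives these checks in several mice is worth pursuing. Single N-GlcNAc occurs in mouse tissues and can reflect cytosolic ENGase activity or lysosomal degradation. Don't rely on PNGase F for confirmation, as it cleaves a lone GlcNAc poorly.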